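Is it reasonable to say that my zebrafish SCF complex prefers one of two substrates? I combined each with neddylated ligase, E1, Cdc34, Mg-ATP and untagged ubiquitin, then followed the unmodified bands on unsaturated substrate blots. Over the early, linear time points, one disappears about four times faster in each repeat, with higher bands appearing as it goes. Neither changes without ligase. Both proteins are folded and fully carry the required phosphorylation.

A tag on ubiquitin can affect substrates of the same ligase unequally, with His6 sometimes suppressing one while sparing another. That is why a weak result obtained with tagged ubiquitin needs retesting. Your reactions already contain untagged ubiquitin, so this cause is absent and you can read the rates in the usual way.

For each repeat, convert the unmodified band intensity U to 1 − U(t)/U(0). Fit the early linear portion, subtract any slope in the matching reaction without ligase, and take the ratio between substrates, assuming you started them at equal concentrations. Report that ratio with its variation across repeats. Normalizing each protein to its own starting band avoids comparing the sensitivities of different antibodies, and your controls support attributing the loss to the ligase.

So yes, you can say that the complex modifies one substrate about four times faster with Cdc34 under these conditions. Name the E2 and concentrations in the legend, and describe it as an in vitro preference, since regulation in the fish is a separate question.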